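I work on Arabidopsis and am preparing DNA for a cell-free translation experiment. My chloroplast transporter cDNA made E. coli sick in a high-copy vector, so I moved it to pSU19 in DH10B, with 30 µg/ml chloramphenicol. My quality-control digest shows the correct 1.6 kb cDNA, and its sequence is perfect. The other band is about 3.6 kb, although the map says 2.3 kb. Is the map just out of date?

The telling detail is that the excess is 1.3 kb and lies entirely in a cat backbone carrying a troublesome gene. That is the length of IS10, which occurs in DH10B. Everyday chloramphenicol doses can enrich plasmids that have picked it up just before the cat coding sequence, probably because its promoters help sick cells resist the drug. Reads of your cDNA would never show this.

Before editing the map, digest your original vector and this prep side by side with enzymes that have no site in IS10. Then amplify across the cat promoter and sequence the product. Look for the element with the same 9 bp on either side.

If it is there, return to unaffected DNA or repeat the ligation, and select at roughly 10 µg/ml from the very first plate, including all liquid cultures. Increase that only if plasmid-free DH10B survives. Keep transfers few, and consider a host verified to lack IS10.

This behaviour is known from mutant ATPases and paired transfer origins, so a plant transporter is an extrapolation. Keep sizing both bands, as deletions are also possible.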